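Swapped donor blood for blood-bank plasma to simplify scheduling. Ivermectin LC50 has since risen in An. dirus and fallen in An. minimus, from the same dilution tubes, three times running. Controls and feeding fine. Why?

Most likely it is the missing red cells. At equal concentrations, ivermectin in plasma kills fewer An. dirus and more An. minimus than in whole blood, while feeding and control survival stay normal. The mechanism is unknown. Shared tubes make a dosing error implausible, as that would move both LC50s the same way. The bag's citrate and dextrose are the next suspects.

Adding cells back should help, but needs checking. Run both species on donor blood, plasma from that blood, bank plasma, and bank plasma with fresh, washed group O cells at about 45%, spiking each finished meal to matched, partly lethal concentrations. If both plasmas shift and cells correct it, use reconstituted blood, which keeps some of your easier scheduling. If only the bank meals shift, try another lot or your original anticoagulant, or return to donors.

Meanwhile, don't pool plasma and blood LC50s or share a correction factor between species.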